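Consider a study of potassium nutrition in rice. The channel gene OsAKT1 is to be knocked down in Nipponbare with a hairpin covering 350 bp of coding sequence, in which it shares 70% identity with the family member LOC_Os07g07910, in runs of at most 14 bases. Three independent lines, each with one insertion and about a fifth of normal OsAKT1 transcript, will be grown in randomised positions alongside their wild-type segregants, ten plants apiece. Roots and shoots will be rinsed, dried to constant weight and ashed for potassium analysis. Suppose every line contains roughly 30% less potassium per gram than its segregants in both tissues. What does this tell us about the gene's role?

The obvious reading is that OsAKT1 is needed for rice to accumulate its normal amount of potassium. Three independent lines agree, which makes disruption at an insertion site a very unlikely cause, and their segregants share both their tissue culture history and their growing conditions.

The reading could be undone if the hairpin also silenced LOC_Os07g07910, since that would happen in all three lines. However, the hairpin is cut into small RNAs of about 21 to 24 bases, which need nearly complete pairing to silence a plant transcript efficiently. At 70% identity, a typical 21-base stretch has about six mismatches, and no perfect run exceeds 14 bases. Appreciable silencing of the relative is therefore unlikely.

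The straightforward interpretation holds. Reducing OsAKT1 transcript to about a fifth lowers potassium concentration by roughly 30%, and other transporters do not make up the difference under these conditions. Because roots and shoots are both depleted, the result fits a role in net potassium uptake, rather than just its distribution between the two.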